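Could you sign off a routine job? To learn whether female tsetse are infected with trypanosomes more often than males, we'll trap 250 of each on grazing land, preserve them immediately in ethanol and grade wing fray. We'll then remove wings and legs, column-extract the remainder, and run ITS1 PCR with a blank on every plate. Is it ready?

Your plan treats everything that purifies with a specimen as belonging to it. Loosely held extras inflate such measurements, and unequal extras create differences. Two photosystem preparations carrying different amounts of stray pigment can look as though their built-in pigments differ.

Your extracts include the gut and its recent meals. Both prevalences will run high, and if one sex feeds more often, it could look more infected just by swallowing more parasites.

Change the tissue first. Meal-derived trypanosome DNA reportedly leaves heads within 24 hours but stays in abdomens for up to eight days. Detach the head plus proboscis with a fresh blade and extract only that. It detects Sodalis, T. vivax, T. congolense and, surprisingly often, T. brucei. Compare head positivity between sexes for each trypanosome separately, adjusting for age.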